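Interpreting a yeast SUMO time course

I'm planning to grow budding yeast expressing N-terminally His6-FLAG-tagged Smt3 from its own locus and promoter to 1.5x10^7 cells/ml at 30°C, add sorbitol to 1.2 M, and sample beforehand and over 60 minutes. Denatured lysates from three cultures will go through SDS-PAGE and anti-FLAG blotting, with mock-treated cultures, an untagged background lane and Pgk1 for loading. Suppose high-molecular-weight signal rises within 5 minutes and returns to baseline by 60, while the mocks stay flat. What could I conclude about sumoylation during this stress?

The obvious reading is that hyperosmotic shock causes a rapid, transient accumulation of SUMO conjugates. Denaturing lysis limits deconjugation after harvest, the untagged lane establishes that the signal comes from tagged Smt3, Pgk1 controls for loading, and the flat mocks exclude handling and continued growth.

Could the tag have produced the pattern? It would have to alter conjugation or removal specifically after sorbitol addition, because the same tagged protein is present at time zero and in every mock. A constant difference in efficiency could shift the signal's size or exact timing, but would not create a pulse. The small tag also sits on Smt3's flexible N-terminal extension, away from the C-terminal diglycine used for attachment, and expression from the native locus avoids flooding the pathway. Finally, the rise within minutes shows that tagged SUMO is readily conjugated, and the return to baseline shows that its conjugates can be cleared. The tag is therefore not a credible explanation for this time course.

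The straightforward reading holds. Exposure to 1.2 M sorbitol shifts the balance towards high-molecular-weight SUMO conjugates within 5 minutes, and their overall level recovers by 60 minutes despite the continued presence of sorbitol, a timescale consistent with osmotic adaptation. The blot does not identify the substrates or separate faster attachment from slower removal, but it does support a reproducible, transient wave of stress-induced sumoylation.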